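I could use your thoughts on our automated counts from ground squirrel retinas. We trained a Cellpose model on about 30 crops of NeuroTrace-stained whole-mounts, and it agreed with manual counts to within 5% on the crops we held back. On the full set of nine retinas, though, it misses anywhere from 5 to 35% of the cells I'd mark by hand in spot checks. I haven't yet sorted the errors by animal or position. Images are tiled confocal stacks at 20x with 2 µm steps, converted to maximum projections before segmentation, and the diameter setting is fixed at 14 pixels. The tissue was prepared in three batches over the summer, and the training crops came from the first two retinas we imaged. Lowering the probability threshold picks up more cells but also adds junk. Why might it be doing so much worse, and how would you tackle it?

My best bet is that projection merges stacked cells in the visual streak, and your held-back crops were too similar to the training set to reveal it. Sort the errors by density, batch and cell size, then work through these.

1. If misses track density and the cells separate in single slices, segment the slices and link them (stitch_threshold around 0.3), or try 3D mode with the correct anisotropy.
2. If they track batch, staining probably differs, so normalise intensity per tile and retrain.
3. If mainly the largest or smallest cells vanish, try diameters of 10 and 20 pixels and set them by region.

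I'd retrain anyway on 50 to 100 crops spanning batches and regions, holding out whole retinas and restoring the default threshold. If the streak still fails, count it manually with an optical fractionator.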